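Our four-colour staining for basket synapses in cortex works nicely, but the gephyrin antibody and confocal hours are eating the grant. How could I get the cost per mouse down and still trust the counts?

Cut the imaging per mouse and the staining volume first, since confidence in your counts depends mostly on the number of mice.

1. Subsample existing data to find where each mouse's mean stabilises, often around 10 to 15 cells across three sections.
2. Titrate gephyrin to two and four times your current dilution, incubating for 48 hours at 4°C.
3. Stain only those sections, trimmed to your region, in about 150 µl in sealed 48-well plates.
4. Crop scans around somata, image only evenly stained depths, and pair spectrally distant dyes for two passes. Keep your pixel size and z step.

Before switching, compare both protocols blind in three or four mice, aiming for agreement within about 10%. If bouton counts alone answer your question, reserve gephyrin for a subset from each group. Requiring it can miss real somatic synapses, while boutons alone include bystanders. How many it misses is unsettled, so check a few sections with GABA-A receptor staining.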